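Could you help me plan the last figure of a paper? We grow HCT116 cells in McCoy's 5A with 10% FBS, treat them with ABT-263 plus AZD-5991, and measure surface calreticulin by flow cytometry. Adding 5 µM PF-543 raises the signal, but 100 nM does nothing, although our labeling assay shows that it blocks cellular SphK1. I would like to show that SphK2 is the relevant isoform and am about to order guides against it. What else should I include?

Repeat the titration in delipidated serum before committing to SphK2. Ordinary FBS supplies sphingosine-1-phosphate (S1P), the enzyme's product, so your cells may receive enough even with SphK1 fully blocked. Your labeling assay cannot exclude this, and a knockout could be masked too.

Plate in complete medium for 24 hours, rinse, and treat in 5% delipidated or 5% ordinary FBS, ideally from one lot. Titrate PF-543 with and without a submaximal stimulus for 20–24 hours. In delipidated serum, start near 0.25 µM ABT-263 plus 0.125 µM AZD-5991. Make 100 nM your main comparison, since 5 µM is nonselective. Within each medium, divide the signal with mimetics plus PF-543 by that with mimetics alone.

Enhancement at 100 nM in delipidated serum supports SphK1 inhibition being sufficient there. If micromolar doses remain necessary despite confirmed SphK1 inhibition, pursue SphK2 or another target. Do the genetics in delipidated serum either way.

Masking by S1P is plausible but unproven, so check whether albumin-bound S1P, restored to the level measured in your ordinary medium, suppresses any nanomolar effect.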